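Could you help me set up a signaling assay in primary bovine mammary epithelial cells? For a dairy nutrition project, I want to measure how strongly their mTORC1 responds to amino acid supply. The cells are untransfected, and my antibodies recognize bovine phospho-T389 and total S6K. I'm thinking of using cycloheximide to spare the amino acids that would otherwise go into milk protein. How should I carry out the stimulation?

I would supply the amino acids directly and leave translation running. Cycloheximide prevents cells from replenishing any short-lived protein, including pathway inhibitors, so it cannot by itself tie a signal to amino acids. For example, it can rapidly deplete overexpressed tagged NPRL2, part of the mTORC1 inhibitor GATOR1, in cultured human cells. That loss isn't a proven cause of activation, and native bovine NPRL2 may behave differently, but the risk is cheap to avoid.

1. Rinse matched wells and incubate them in amino acid-free medium for 50 minutes. If they need serum, use dialyzed serum, and keep hormones constant.
2. Give half the wells the same medium containing amino acids for 10 minutes. Give the others fresh amino acid-free medium.
3. Lyse on ice with phosphatase inhibitors, blot, and divide phospho-T389 by total S6K.
4. Compare refed with starved wells. The difference measures recovery from starvation, so don't present it as the benefit of supplementing fed cells.

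Treat these times as a first attempt, and pilot them on one cell preparation before committing the rest.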